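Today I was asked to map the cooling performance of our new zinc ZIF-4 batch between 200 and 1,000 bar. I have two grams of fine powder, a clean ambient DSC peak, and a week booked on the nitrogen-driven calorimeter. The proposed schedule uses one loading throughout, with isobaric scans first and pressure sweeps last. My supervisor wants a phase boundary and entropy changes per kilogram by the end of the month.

The schedule assumes that Friday's sample is still Monday's material. Nitrogen gets into this framework, though, and within hours it can lastingly raise the transition by tens of kelvin and erase most of the heat. Some powder turns into a dense, inactive polymorph. Published stability limits will not protect me, since they depend on the medium.

If we want the empty framework, I should switch to silicone oil. If we keep nitrogen, I need fresh diffraction across the transition, followed by an exposure series. I will hold separate portions at 1,000 bar for increasing times and scan each widely at ambient pressure until the results stop changing. About a day may suffice, but the evidence is thin, so my own plateau decides.

I will map that conditioned material, then repeat ambient DSC and quantitative diffraction across its transition. With mass fractions w, my active share is f = 1 − w(dense) − w(untransformed). My table will list ΔS(total) and ΔS(total)/f beside the post-exposure ambient reference. Only pressurized points will enter the slope fit.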